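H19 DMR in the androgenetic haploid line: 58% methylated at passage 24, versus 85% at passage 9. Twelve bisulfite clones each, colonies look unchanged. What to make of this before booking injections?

Treat it as probable imprint erosion, and hold off booking passage 24 cells. Loss of H19 methylation is common in cultured androgenetic haploids, leaves colonies looking normal, and gives fewer pups and growth-retarded ones.

The measurement is weak, though. If clones are mostly all or none, this is about seven of twelve versus ten of twelve, well within sampling noise, and some may be PCR duplicates. Run both passages side by side by pyrosequencing or amplicon sequencing, with two independent conversions each, sperm DNA as a control and the IG-DMR included. COBRA will do for a quick look. Remove feeders first, since their roughly 50% methylation pulls the result down.

Meanwhile, thaw the earliest vial, sort for haploids and plan to inject within a few passages. If passage 24 retests at around 80% or above at both loci, it is reasonable to use. If the drop is real and those cells carry an edit you need, screen a dozen or two subclones, because fully methylated cells may remain.

Check the medium too, since both MEK inhibition and, probably, prolonged serum erode these imprints. Lowering PD0325901 from 1 µM to about 0.2 µM may slow the loss, but I'd move the early cells to serum-free N2B27 on feeders with LIF, 3 µM CHIR99021 and the Src inhibitor 1.5 µM CGP77675 instead. That won't restore lost imprints and is less certain for established lines than new ones, so keep retesting. If methylation still falls, delete both the H19 DMR and IG-DMR, though the deletions need breeding out.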